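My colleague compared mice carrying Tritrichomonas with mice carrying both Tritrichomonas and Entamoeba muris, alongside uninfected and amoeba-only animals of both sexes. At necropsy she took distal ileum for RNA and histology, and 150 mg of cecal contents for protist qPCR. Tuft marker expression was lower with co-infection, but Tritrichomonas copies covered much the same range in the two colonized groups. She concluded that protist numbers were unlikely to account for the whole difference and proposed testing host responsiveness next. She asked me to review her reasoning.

Her reasoning is sound, and she should proceed. Similar copy numbers mislead when they come from feces, because shedding can stay level while the cecal population shrinks. Her DNA came from cecal contents, so she already has the measure that tracks ileal tuft transcripts. No further sampling site is needed.

The work can be finished in the ordinary way.

1. She should confirm that all samples had the same extraction, with bead-beating on either side of five minutes at 95°C, and that uninfected controls are negative.
2. She should read the ribosomal DNA signal against a purified amplicon series running down from 10⁷ copies. The stock concentration in copies/µL is (ng/µL × 6.022 × 10¹⁴) divided by (660 × amplicon length in base pairs). Results stay in copies, because life stages differ in genome content.
3. She should plot Pou2f3 and Sucnr1 against burden for individual mice and fit expression with burden, group and sex as predictors. Co-infected animals lying below the others at comparable burdens would support an additional mechanism.
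4. She should count DCLK1-positive cells along a whole distal intestinal roll to see whether cell numbers follow the transcripts. The sexes need separate examination, since females may respond mainly in counts and males mainly in gut length.
5. She can then give 100 mM succinate in drinking water for four weeks, with and without E. muris, and compare hyperplasia. A weaker response with the amoeba would point to reduced host responsiveness. An equal response would leave partial inhibition open, because this dose is high.

Her report can say that tuft marker expression was lower at similar cecal Tritrichomonas copy numbers. It should leave the mechanism undecided. Less succinate reaching the ileum, an altered microbiota and active suppression are all candidates, and a genus-level assay cannot separate succinate-secreting protists from nonsecreting species or pseudocysts.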